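If switching off inhibitory neurons with light leaves sound tuning unchanged, it is tempting to call them irrelevant. But an earlier bright calibration can permanently unsettle the cortex, possibly masking their contribution. We remind histology users of this because even a preparatory step, applied too strongly, can spoil the system on which everything else depends.

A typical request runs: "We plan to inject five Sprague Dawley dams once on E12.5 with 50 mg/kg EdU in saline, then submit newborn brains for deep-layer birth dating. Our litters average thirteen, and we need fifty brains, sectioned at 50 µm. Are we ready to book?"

This plan treats labelling as harmless preparation, although damage from a substantial exposure can mount over the following days. The injection is the equivalent of that calibration, with embryos at stake in place of cortex. Thirteen pups per dam may thus be optimistic, leaving the series incomplete.

We would revise the dose before booking or buying extra dams. One injection above roughly 25 mg/kg can reduce rat litters, probably through harm over successive cell divisions. Use 25 mg/kg, which has little effect on births, and compare your first litters with colony records. Even 10 mg/kg is readily detectable, so if sections look dim, let us improve the click reaction before you inject more.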